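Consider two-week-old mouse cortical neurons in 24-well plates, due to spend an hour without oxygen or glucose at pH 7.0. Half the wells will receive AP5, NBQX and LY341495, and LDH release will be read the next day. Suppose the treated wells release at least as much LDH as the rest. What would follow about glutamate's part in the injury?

Start with what the measured difference contains:

Δ = death with blockers − death without = harm added − harm prevented.

Reading Δ as glutamate's contribution assumes that the drugs add no harm and cover all of glutamate's targets. Both assumptions fail. Glutamate binds the acid-gated channel ASIC1a and increases its opening at pH 7.0, and these drugs leave that action intact. In transfected cells, the L-isomer in DL-AP5 also boosts the current.

Choosing 50 µM pure D-AP5 removes the isomer's effect, and matching pH within 0.02 units after dosing controls for acidity. Yet D-AP5 with 10 µM each of NBQX and LY341495 still worsens ASIC1a-dependent death in cultures like these. Medium glutamate climbs severalfold, but that cannot establish cause, because dying cells also leak it.

We therefore need Δ without the channel. Measure it in Asic1a-knockout neurons, so that Δ(wild type) − Δ(knockout) estimates the ASIC1a-dependent part of the drug effect. Expect a positive value, since knockout largely prevents the added harm.

Plate both genotypes, give each vehicle or the D-AP5 cocktail at pH 7.4 and 7.0, and make that difference of differences your main result.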